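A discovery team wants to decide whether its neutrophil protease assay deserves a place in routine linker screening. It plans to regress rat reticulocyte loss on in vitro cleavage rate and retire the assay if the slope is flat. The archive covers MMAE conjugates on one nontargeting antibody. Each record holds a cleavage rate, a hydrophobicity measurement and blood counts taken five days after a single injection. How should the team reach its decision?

Every archived count comes from the first week after one dose, when a cleavage effect may barely be visible. The design needed follows from how the injury seems to arise.

As a bookkeeping model, write marrow loss after n weekly doses as L = A(h, n) + C(s, n). Here A is injury from nonspecific uptake, which rises with hydrophobicity h and appears quickly. C is injury related to protease susceptibility s, which starts small and accumulates.

At n = 1, L is approximately A. The regression can therefore be flat even when cleavage matters. Adjusting for hydrophobicity cannot recover injury that has not yet developed.

For two linkers with equal h, subtraction cancels A, leaving C(cleavable, n) − C(resistant, n). Matching isolates the term of interest, and repeated dosing lets it grow large enough to see. This gives the procedure.

1. Choose a hydrophilic cleavable and resistant pair, ideally stereoisomers, with the same nontargeting antibody, about four drugs per antibody and similar antibody exposure.
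2. Confirm comparable nonspecific binding. Incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C and quantify high-molecular-weight species by size-exclusion chromatography.
3. Treat five or six rats per group with vehicle or conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22.
4. Obtain neutrophil and reticulocyte counts before dosing on days 8 and 22, and on day 29. The late difference between conjugates is the primary result.
5. On day 29, score myeloid and erythroid cellularity in sternum and femur. Assay free MMAE if possible, since cleavage can raise it.

A large early gap suggests that A did not cancel, so revisit binding and clearance. Severe depletion in both arms hides C and calls for a lower dose. Late separation backed by histology argues for keeping the assay.

The two-term picture rests on little evidence, and comparing early with late counts checks it. It does not identify which protease acts or where.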